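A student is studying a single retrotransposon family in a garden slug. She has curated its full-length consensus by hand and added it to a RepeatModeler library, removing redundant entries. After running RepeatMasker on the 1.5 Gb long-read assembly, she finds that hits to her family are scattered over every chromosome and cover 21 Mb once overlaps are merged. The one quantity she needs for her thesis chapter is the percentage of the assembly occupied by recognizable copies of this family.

It would be a mistake to discard this estimate merely because slug genomes can be badly undermasked. That concern applies when the goal is total repeat content or a genome-wide mask for gene prediction. Long satellite arrays can be absent from a RepeatModeler library and have units too long for RepeatMasker's internal tandem search, so those goals require an additional search with Tandem Repeats Finder.

The student's question concerns one interspersed family whose consensus is in the library, which is just what RepeatMasker is built to find. Any unrecognized satellites in the assembly already count toward its length, and labeling them would add no copies of her element. Neither the numerator nor the denominator would change.

She should therefore use the ordinary calculation, dividing merged family coverage by assembly length: 100 × 21 Mb / 1,500 Mb = 1.4%. Her chapter should give this as the share occupied by detectable copies of the family, together with the consensus, search settings and assembly version used.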